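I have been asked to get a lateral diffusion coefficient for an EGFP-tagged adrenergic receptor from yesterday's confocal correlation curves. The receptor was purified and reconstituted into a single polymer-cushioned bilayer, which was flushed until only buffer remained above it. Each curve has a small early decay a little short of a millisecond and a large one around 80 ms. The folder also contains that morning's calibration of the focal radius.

Can I call the early decay blinking? In a cell I would hesitate, because the focus also catches receptor diffusing on internal membranes at about that timescale. That would call for a fast 3D term and a check with a wider pinhole. But this is purified protein in one rinsed bilayer, so there is no interior pool to contribute. EGFP flicker is the sensible reading. I will fit the usual single 2D diffusion term multiplied by exponential photophysics, then calculate D = w₀²/(4τD) from the calibrated radius and the slow decay time.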